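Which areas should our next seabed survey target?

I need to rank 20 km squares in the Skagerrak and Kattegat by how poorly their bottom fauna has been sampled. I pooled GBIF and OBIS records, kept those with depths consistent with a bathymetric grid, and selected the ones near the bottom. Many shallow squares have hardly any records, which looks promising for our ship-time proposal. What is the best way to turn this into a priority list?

Best answer: Restore the records your depth filter removed and map them before ranking anything. In shelf compilations, a pixel comparison can eliminate roughly half of everything with a depth, and the retained set may be just a few percent benthic. Real seabed samples can fail through small mismatches, so your empty squares may already be well surveyed.

Exclude records deeper than 500 m that sit on the shallow side of that contour, normally a tiny fraction. Separately, subtract grid depth from sampling depth, both positive downward. Treat differences within ±t, your depth accuracy, as benthic, and flag those above t. Give both checks' counts in the proposal.

Now rank the squares twice, once using benthic records alone and once adding flagged and depthless records of known bottom dwellers. Repeat with other values of t, without assuming that widening it recovers most records. Prioritise squares that stay sparse throughout.

Not every dataset suffers equally, and results elsewhere conflict, so check where your own adult bivalves and brittle stars ended up.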